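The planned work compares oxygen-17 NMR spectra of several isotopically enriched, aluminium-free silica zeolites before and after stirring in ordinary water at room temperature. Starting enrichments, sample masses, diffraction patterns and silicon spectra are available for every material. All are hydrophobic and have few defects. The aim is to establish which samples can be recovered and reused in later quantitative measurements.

Before committing any batch, we will measure label retention on a small portion given identical contact time, agitation and drying. Hydrophobic frameworks still exchange oxygen with water, often with little change in diffraction or 29Si spectra. A week can remove roughly a tenth to a half of the label, although these figures rest on limited uptake evidence.

Dried portions will be compared with a known standard using mass-normalised, short-flip-angle 17O MAS. The final enrichment divided by the initial enrichment approximates retention. Remaining stocks will stay dry, and anything wetted will be recalibrated before reuse.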